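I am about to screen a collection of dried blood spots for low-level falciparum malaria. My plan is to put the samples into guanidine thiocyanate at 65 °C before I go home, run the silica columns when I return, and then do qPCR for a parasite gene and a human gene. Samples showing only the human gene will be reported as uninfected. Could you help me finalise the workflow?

Your report could label infected people as uninfected, with excellent human controls apparently confirming it. A night in that hot buffer can push scarce Plasmodium DNA below detection while releasing more human DNA. Keep the spots dry until morning, lyse for one hour (two for long amplicons), and purify without pausing. Extract a weak parasite-positive spot alongside them, and accept negatives only if it amplifies. Support for this comes from a single laboratory, so check any longer incubation against one hour on replicate weak positives, letting the parasite signal decide.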